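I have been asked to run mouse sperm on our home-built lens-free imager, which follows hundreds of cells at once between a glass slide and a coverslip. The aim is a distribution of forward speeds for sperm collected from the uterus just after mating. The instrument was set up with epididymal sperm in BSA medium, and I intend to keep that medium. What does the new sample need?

The optics are different, but the walls are still glass. Most fresh uterine sperm stick to it head first despite BSA, possibly through a coating of accessory gland secretions. Epididymal cells rarely do, so our setup runs cannot reassure me. Tethered cells would pull my speeds down.

I'll dry 0.5% agarose onto slides and coverslips overnight, then split a fresh uterine sample between coated and bare chambers of equal depth. Under a microscope, I'll count anchored heads among about 200 motile cells each and compare tail vigour. I'll image on agarose if few stick and beating holds up.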